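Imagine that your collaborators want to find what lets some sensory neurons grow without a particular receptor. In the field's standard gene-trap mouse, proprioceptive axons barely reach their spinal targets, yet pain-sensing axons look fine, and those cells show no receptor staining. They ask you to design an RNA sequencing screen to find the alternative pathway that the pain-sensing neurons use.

A quick candidate list could explain an independence that doesn't exist. Splicing around a trap may leave enough receptor to spare one population, however badly another fares. The evidence for this is slim, so test it before you sequence. Delete an essential early exon in the germline, confirm protein loss by western blot, and compare both projections with the trap at matched age and background. Recheck that staining too, imaging whole neurons through development with a tagged allele. Run your screen only if the pain fibers still grow normally.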